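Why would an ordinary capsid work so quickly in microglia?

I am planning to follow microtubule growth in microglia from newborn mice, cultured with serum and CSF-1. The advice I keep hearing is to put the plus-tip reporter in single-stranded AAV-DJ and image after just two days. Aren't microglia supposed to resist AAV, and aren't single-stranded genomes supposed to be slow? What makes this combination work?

The reason is unsettled, but the effect is usable: in neonatal mouse microglia kept with serum and CSF-1, single-stranded AAV-DJ produces enough plus-tip eGFP for tracking two days after infection.

One candidate is the capsid, since capsids influence which cells AAV transduces. The other is the culture, as neonatal microglia in serum may accept many capsids. It also helps that your assay asks for little. Plus-tip reporters form distinct comets at low expression, and only some cells need to be labeled.

You do the same thing under either explanation. Use a CBh-driven construct at an MOI of 5 × 10^4, and skip the 5-7 day wait you would budget for a microglia-evolved capsid.

Labs differ in their results, so include untreated, virus-only and LPS (5 µg/mL) wells the first time. At 48 hours, compare the fluorescent fraction, comets, survival, and Nos2, Ptgs2 and Il1b expression. Poor comets or sick or activated cells call first for another dose or lot. Expect trackable comets in healthy, unactivated virus-only cells, and on seeing them, take your movies that day.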